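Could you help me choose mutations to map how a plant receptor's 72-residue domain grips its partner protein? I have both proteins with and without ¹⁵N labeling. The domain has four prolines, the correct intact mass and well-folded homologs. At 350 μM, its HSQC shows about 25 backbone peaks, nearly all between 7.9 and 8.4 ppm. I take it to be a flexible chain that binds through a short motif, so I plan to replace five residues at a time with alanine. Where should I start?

NMR lines from rigid residues broaden roughly in proportion to particle mass. A folded domain that aggregates can therefore lose its core peaks and show only its floppy parts. You see 25 of an expected 67, so settle this first, because alanine blocks could wreck a hidden core and masquerade as lost contacts.

Dilute an aliquot to about 20 μM, acquire much longer and examine low contours. Then add CHAPS stepwise to about 10 mM at fixed pH and temperature, counting dispersed and total peaks each time. If many dispersed peaks emerge, the domain is probably folded, and you should make single surface substitutions guided by a homolog. Your block scan makes sense if nearly all 67 appear sharp and clustered.

Detergent may impede binding, so score the mutants without it. Add a slight excess of unlabeled domain to the labeled partner and watch for fading as well as shifting peaks. Aggregates can stick nonspecifically, so include a nonbinding domain and compare the affinities of receptor constructs with and without yours.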